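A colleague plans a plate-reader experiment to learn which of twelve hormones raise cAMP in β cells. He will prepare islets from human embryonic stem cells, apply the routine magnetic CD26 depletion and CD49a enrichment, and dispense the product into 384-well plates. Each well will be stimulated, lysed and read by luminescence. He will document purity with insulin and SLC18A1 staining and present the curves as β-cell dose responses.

A luminescence well pools its cells just as an RNA extract does. After this enrichment, δ cells can amount to some one in six of those cells, so a hormone acting on them could yield a convincing "β-cell" curve. Replicate wells would share the same mixture, and the proposed stain would not identify it.

Reports from different laboratories conflict, which makes a local check the first task. He should label enriched and unsorted samples for insulin, somatostatin and nuclei, with a primary-free control. He should then count somatostatin-only cells over several hundred nuclei by microscopy, watching for δ–β doublets that mimic dual expression. Finding none anywhere calls for verifying the stain. Finding that the sort largely eliminates them lets him keep his panel.

If enough remain to move the cAMP signal, he should state their proportion and present the curves as responses of β-enriched cells. Before placing a key hormone's receptor in β cells, he should also co-stain it with insulin and with somatostatin. I recommend running the plates once the count is done.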